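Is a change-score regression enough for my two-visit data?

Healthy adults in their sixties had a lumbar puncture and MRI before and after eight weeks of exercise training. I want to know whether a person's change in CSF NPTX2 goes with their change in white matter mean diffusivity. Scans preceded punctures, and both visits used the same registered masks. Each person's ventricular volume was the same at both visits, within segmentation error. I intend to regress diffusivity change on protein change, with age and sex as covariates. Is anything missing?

Best answer: Your model fits the question.

These two measures can mislead when the observations being compared differ in ventricular size, as happens across older individuals or over years of atrophy. More fluid may mean a weaker protein concentration and more contamination of nearby voxels, so protein falls as diffusivity rises. In that setting you would add head-size-corrected ventricular volume before offering a biological reading.

You are comparing each person with themselves, and you say their ventricles stayed the same size. Someone with large ventricles brings the same offset to both visits, and subtraction removes it. There was no expansion to drive the protein down or the diffusivity up, and a covariate for ventricular change would contain little except segmentation noise.

So calculate follow-up minus baseline for both measures and fit ΔMD ~ ΔNPTX2 + age + sex. Look for influential points, then report the slope and its confidence interval. It tells you whether the two changed together. Attributing either change to the training would require a control group.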